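How inactive is something that has been switched off? Cells carrying disabled ORAI calcium channels can show no entry in a standard assay yet keep generating calcium spikes, probably because a tiny influx persists. The spikes then seem, wrongly, to be independent of the channels.

The Ai65F reporter mouse should stay dark until a recombinase activates it, but some visceral blood vessels fluoresce regardless and look like real expression. The mechanism is unknown. In both cases, a signal outlasts the measure meant to exclude it.

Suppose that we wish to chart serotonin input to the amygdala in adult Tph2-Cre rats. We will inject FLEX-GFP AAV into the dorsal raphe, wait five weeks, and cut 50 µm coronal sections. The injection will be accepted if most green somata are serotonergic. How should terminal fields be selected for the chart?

Selectivity here depends on an off state, and any residue of activity will be read as a true positive. The inverted cassette stands where the disabled pore did, while axons from infected Cre-negative neurons would resemble the fluorescent vessels, making the chart too extensive.

In mice, Cre-dependent AAVs including FLEX leak, and approximately 1–10% of labeled ascending axons can be non-serotonergic despite largely specific somata. That range comes chiefly from lox-stop-lox vectors, and for rats it is grounds for suspicion only. To settle it, label each field for GFP, serotonin transporter and serotonin, titrating until fine axons are clear. Measure the colabeled fraction of GFP axon length in confocal stacks, and chart only fields where a marker follows the fibers themselves.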